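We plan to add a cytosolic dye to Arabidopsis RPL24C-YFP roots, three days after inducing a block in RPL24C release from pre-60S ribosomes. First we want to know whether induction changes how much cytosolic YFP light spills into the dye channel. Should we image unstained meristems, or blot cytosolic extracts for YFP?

Either measurement lumps free protein with bound, and a lumped value can conceal what one portion does. Pooled yeast colonies likewise make a protein interaction look feeble when only a few report it.

That misleads when your question concerns one portion. Cytosolic RPL24C-YFP starts bright and, for unknown reasons, fades even as particles retain the protein, which is why detecting the block calls for YFP-NOG1-1. Your question concerns the total. Light spills over from free and bound YFP alike, so any fading is simply part of your answer.

Image the unstained meristems, since that measures spillover directly. Use the settings intended for the dye, and compare background-subtracted cytosolic means in induced and control roots.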